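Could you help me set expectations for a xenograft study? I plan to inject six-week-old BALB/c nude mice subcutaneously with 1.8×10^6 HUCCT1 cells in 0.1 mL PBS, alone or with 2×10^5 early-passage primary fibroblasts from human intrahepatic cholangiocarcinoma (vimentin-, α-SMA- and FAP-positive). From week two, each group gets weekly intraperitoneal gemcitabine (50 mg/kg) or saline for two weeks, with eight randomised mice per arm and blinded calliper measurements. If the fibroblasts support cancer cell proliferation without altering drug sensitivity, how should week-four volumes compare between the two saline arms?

I'll start with what the callipers will measure, which is the whole lump, including cancer cells, stroma and matrix. Both saline arms receive the same 1.8×10^6 HUCCT1 cells, so the co-injected arm starts with only about 11% more cells in total. If the fibroblasts speed up cancer cell proliferation, that advantage should compound over the four weeks.

Could the fibroblasts grow into a mass of their own and mimic that effect? Nude mice lack the T cells that would reject them, so I should take this seriously. However, 2×10^5 cells occupy roughly a cubic millimetre or less. To add even 50 cubic millimetres, they would need something like six or more net doublings, or a great deal of matrix. Primary cancer-associated fibroblasts are generally untransformed, have a limited lifespan, and tend to dwindle after implantation as mouse stroma replaces them. Carcinoma cells carried over from the patient could grow, but a few contaminants in a culture with this marker profile are unlikely to rival 1.8 million established tumour cells. I don't expect either source to contribute much volume.

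I also wonder whether that loss of fibroblasts could erase the effect before week four. It could limit the size of the difference, but support during establishment gives a head start that should persist, and these tumours are unlikely to have reached a growth plateau so early. Gemcitabine sensitivity doesn't enter this comparison, since neither arm receives the drug.

So I expect the saline-treated HUCCT1 plus fibroblast tumours to be larger on average at week four than the saline-treated HUCCT1-only tumours, mainly because they contain more cancer cells. The size of the gap depends on how strong the support is, so I can't derive a fold change from the design. With drug sensitivity unchanged, gemcitabine should reduce growth by a similar proportion against each matching saline arm.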